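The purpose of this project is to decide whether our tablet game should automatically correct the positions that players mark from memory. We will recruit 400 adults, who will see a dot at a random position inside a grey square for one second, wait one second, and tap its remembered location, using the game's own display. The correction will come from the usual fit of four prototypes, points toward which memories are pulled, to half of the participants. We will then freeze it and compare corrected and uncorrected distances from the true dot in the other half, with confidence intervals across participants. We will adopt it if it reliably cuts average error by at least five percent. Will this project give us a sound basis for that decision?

Four prototypes are the classic description of memory for a dot in a circle, where responses drift toward the middle of each quadrant. A square has corners and straight edges that can act as landmarks, so the pull may have a different shape. Still, a square also divides naturally into four, and the prototypes are being fitted to these data. More importantly, the decision does not require the model to be psychologically true. If it describes the errors badly, the frozen correction will perform badly in new participants, which is a valid reason to reject it.

A subtler concern is that bias toward prototypes can be useful, because it steadies a noisy memory. If people give their memory a weight of 0.8, undoing that shrinkage multiplies the scatter by 1.25, so removing bias could increase error. But the outcome here is distance from the true dot, which includes both bias and scatter. Any such harm would appear directly in the comparison.

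Might the gain be inflated by overfitting or by treating repeated taps as independent? Splitting by participant, freezing the correction and calculating intervals across people deal with both. With 200 test participants each serving as their own control, even a standard deviation of fifteen percentage points in individual improvement gives a 95 percent interval of about two points either way. That is adequate unless the benefit lies very near the threshold, where either choice costs little.

Finally, finger placement, screen size and framing can all shift taps, so a correction learned on other equipment might transfer poorly. Here the game's own display is used, and those influences are present in both fitting and testing.

Yes, I am confident that this project gives a sound basis for deciding whether to adopt this correction. It may or may not reach five percent, but the design measures that fairly, and I would run it as planned.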